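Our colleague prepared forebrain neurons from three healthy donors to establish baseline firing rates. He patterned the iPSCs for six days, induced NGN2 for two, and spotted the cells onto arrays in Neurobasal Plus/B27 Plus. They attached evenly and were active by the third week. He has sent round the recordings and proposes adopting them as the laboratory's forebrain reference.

These recordings should not become the reference yet. Freshly induced neurons remain regionally pliable, and plating them in Plus shifts them posteriorly without silencing them. He was right to finish patterning before induction, but that does not protect them. He should repeat the preparation using standard Neurobasal and B27 lacking vitamin A for the first seven days on the arrays, with Plus thereafter. Before labeling the new cultures as forebrain, he should confirm widespread FOXG1 and TBR1 staining and low HOXA1 in matched wells at two weeks.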